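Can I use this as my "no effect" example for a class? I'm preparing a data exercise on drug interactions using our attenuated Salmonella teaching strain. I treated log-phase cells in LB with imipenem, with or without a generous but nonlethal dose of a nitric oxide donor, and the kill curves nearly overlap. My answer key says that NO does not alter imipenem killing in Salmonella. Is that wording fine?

Your key would mistake a result in LB for a property of Salmonella. Rich broth apparently lets NO-treated cells keep enough proton motive force to be killed, whereas in minimal glucose most may survive.

Repeat those doses alongside cultures grown and treated in minimal salts with 0.4% glucose. Include a nonlethal uncoupler, roughly 50 µM CCCP, with and without antibiotic as your positive control. Check depolarization after 15 minutes of NO using 1 µM DiSC3(5), against untreated and depolarized cells. The evidence is limited, so replicate, then name the medium in your answer.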